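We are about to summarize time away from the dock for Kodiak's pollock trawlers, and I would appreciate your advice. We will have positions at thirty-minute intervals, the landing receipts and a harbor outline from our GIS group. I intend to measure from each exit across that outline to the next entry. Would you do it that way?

Search for unrecorded port calls before measuring anything, using distance from port, speed and time between positions, with thresholds tuned for Kodiak and each other delivery site. About one pollock trip in eight can lack an in-port position at one end, and any call your outline misses turns two trips into one. Such reconstruction generally matches observer durations fleet-wide, although it hasn't been compared with outlines alone. Fill missing end ports from date-checked receipts, then set each departure and arrival by allowing for travel time to the dock.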